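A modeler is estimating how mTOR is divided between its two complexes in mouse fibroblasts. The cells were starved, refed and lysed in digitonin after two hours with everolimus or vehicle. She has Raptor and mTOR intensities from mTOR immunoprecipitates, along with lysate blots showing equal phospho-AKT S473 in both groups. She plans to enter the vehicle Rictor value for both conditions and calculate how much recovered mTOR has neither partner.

A Rictor band reflects complexes present multiplied by the fraction surviving extraction. Phospho-AKT reflects kinase activity, phosphatases and feedback. Extraction survival enters only the first quantity, so neither determines the other.

Two hours of everolimus can lower both Rictor and Raptor recovery while sparing phospho-AKT, whereas ATP-competitive inhibitors can suppress phospho-AKT while sparing recovery. Holding Rictor constant therefore probably underestimates partner-free mTOR.

Measure Rictor/precipitated mTOR, divide the drug ratio by the vehicle ratio, and scale the model's Rictor term accordingly. The result describes this extract and may not hold inside living cells.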